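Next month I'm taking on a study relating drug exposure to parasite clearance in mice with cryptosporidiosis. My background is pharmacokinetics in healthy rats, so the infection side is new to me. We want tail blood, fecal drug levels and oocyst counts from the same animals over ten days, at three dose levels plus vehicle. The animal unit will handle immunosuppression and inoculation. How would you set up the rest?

I'd start with three or four cages of four per group, space doses threefold and add a paromomycin control. Avoid single housing unless your controls shed reliably that way, as it can leave too little infection to measure clearance. Cagemates swap both oocysts and drug through feces, so randomize whole cages on baseline shedding once infection is established, and include cage in the analysis.

Mice allow little blood, so stagger 10 to 20 µL microsamples after the first and last doses, totaling under about 140 µL per 20 g mouse. Collect feces daily by placing each marked mouse in a clean beaker for about ten minutes. Split them for oocyst qPCR and drug assay, and correct for dry weight because diarrhea dilutes both.

Take terminal ileum for drug and parasite levels, since gut exposure may predict clearance better than plasma, and follow a subset for relapse.

Pilot the PK in infected, immunosuppressed mice, as dexamethasone induces CYP3A. Oocysts infect people and resist bleach and alcohol, so use a validated hydrogen peroxide disinfectant.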